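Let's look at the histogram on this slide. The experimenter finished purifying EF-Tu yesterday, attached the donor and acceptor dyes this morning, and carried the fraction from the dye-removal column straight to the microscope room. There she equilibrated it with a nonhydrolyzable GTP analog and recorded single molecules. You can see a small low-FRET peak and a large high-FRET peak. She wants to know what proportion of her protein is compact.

Most of you would fit two peaks and take the high-FRET share of the total area, and here you would be right. When would I hesitate? I would hesitate if the labeled protein had been frozen and thawed, because that can unpredictably add molecules at efficiencies of 0.9 to 1 that resemble compact EF-Tu. We would then check that aliquot against fresh material. But she labeled hers this morning and took it directly from column to microscope, so it was never thawed. Go ahead and fit the peaks, keeping the highest bursts.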